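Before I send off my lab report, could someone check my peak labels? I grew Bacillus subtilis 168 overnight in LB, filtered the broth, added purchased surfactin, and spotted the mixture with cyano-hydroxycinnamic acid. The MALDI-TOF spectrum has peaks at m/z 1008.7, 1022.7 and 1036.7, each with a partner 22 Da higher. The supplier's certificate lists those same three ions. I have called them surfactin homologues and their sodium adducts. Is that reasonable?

Your labels are right. The three ions are 14 Da apart, as expected for surfactin homologues of different chain length, and the partners at +22 are their sodium adducts. Any smaller partners at +38 would fit potassium adducts.

People get into trouble with this strain when they assume that surfactin must be present because B. subtilis is known for it and the operon is in the genome. Reference strains do not always make their species' characteristic lipopeptide, and 168 fails to because its activating enzyme, Sfp, is defective. A claim about what a culture produces therefore needs chemical evidence from that strain, with an established producer handled in the same way.

You put the surfactin into the tube yourself, however, and the masses agree with its certificate. Your assignment does not depend on the bacteria making anything, so there is no reason to add producer strains, other media or cell extracts. Describe the sample as culture filtrate spiked with commercial surfactin, keep the labels as they are, and submit the report.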